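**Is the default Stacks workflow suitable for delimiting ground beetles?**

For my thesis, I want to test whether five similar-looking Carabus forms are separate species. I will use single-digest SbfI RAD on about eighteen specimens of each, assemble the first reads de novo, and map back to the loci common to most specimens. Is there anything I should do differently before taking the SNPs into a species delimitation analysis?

RAD reads start at restriction sites, so each beetle yields piles of reads that ustacks condenses into consensus tags. These must then be matched among specimens, ordinarily by cstacks. A tag may be absent because its restriction site has mutated, but in some plant GBS data cstacks itself misses many tags that samples do share. For beetles, that is a possibility worth testing.

Turn all the consensus tags into one FASTQ, with invented quality values and specimen IDs, and cluster it using ustacks -m 1. You could start from -M 2 -N 4. Retain clusters represented in, say, 70% of specimens. Then blastn them against each other and leave one per set matching at 98% or better, because mapping to near-twins hides SNPs.

Try this alongside cstacks on your best-covered and most dissimilar beetles, keeping mismatch and presence rules equal. If the counts agree, take either. If ustacks adds many tags while losing hardly any, weed out repetitive or overly heterozygous additions and delimit your species with that reference.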